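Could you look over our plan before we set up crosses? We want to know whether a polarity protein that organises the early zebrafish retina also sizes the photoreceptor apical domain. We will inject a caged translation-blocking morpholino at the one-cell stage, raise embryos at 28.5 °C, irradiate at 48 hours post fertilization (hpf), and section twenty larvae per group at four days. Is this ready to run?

Your switch controls the making of a protein, while your question concerns its absence. When supply is cut, cells can keep working with what they already hold, so function may outlast the intervention by many hours.

Your retinas will have been making this protein since early development, and photoreceptors start differentiating at about 52 hpf. That leaves four hours for the morpholino to come free and bind, and for the old protein to decay. Enough will probably remain to build a normal apical domain, and you could dismiss a gene that matters.

Move the irradiation to about 30 hpf. For these polarity proteins the lead needs to be nearly a day, and even ten hours gives little or no phenotype. Layering is still under way at 30 hpf but is largely spared. Since the timing rests on only a few genes, pilot 24, 30, 36 and 42 hpf, keeping injected, unirradiated siblings to reveal leakage. Take the latest time that gives a robust phenotype with intact layers, and stain for the protein at 52 hpf before believing a negative.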